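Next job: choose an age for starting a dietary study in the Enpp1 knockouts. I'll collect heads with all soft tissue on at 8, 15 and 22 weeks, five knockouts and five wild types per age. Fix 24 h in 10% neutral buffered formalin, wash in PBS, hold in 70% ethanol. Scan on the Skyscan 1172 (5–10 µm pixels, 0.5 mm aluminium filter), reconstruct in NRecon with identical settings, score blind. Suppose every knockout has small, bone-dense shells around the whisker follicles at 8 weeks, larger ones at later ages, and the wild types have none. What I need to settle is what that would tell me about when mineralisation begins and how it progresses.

The first question is whether the shells are mineral. Beam hardening, ring artefacts and edge effects can all produce bright features, but to explain this result they would have to reach bone density, follow individual follicles, enlarge with age and spare every identically scanned wild type. That is very unlikely. Neither formalin nor ethanol adds a dense contrast agent, and the location fits the biology: loss of Enpp1 lowers pyrophosphate, an inhibitor of mineralisation, and the connective tissue capsule of the whisker follicle is a characteristic site of deposition. Alizarin red or von Kossa staining of an undecalcified muzzle would confirm it.

Processing could instead remove mineral, but 24 hours in neutral buffered formalin followed by ethanol should preserve established deposits. Very early specks may fall below the resolution of 5–10 µm pixels, which matters for dating the first deposits but not for recognising these shells.

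The remaining limit is the sampling window. With all five knockouts already positive at the youngest age, the series gives only an upper bound on onset. Small shells need not be recent, and extrapolating their volume back to zero would assume an unknown growth curve.

The result would therefore show that mineralisation begins before 8 weeks, is highly penetrant by then, and accumulates through 22 weeks. This describes progression across groups, since each animal is measured once. Mineral volume at a fixed threshold, the number of affected follicles and the volume per follicle would distinguish recruitment of new sites from growth of existing ones.

Starting a diet at 8 weeks would suit a study of slowing or reversing established deposits, with an 8-week baseline group and an endpoint at 15 or 22 weeks. For prevention, 8 weeks is too late. Scan and stain additional animals at about 3, 4 and 6 weeks, and start at weaning if those are still clear, or through the dams if they are not.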